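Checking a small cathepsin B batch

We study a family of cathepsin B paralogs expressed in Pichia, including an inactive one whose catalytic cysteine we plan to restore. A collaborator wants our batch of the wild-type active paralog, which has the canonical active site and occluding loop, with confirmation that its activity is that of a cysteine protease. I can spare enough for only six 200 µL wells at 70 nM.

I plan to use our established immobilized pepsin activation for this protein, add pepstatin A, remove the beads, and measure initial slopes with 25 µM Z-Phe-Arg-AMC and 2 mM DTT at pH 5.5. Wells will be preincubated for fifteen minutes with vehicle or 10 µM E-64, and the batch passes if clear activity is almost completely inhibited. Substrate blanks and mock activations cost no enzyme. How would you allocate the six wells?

At 70 nM enzyme and 25 µM substrate, you have only about 360 substrate molecules per enzyme, so roughly 36 turnovers will consume the first tenth. An active cathepsin B can turn over Z-Phe-Arg-AMC many times per second. Your initial rate could therefore be over before the plate reader starts, leaving a high, flat trace whose slope looks much like that of the inhibited well. That concentration makes sense when looking for traces of activity in a dead or repaired paralog, but this is the wild type with its catalytic machinery intact.

The rest of the assay looks sound. Pepsin is removed on the beads and any that leaches is blocked by pepstatin, while DTT at pH 5.5 should keep the catalytic cysteine active. The occluding loop does not prevent cleavage of this substrate or binding of E-64. Fifteen minutes with 10 µM E-64 is ample, and 2 mM DTT should not appreciably consume it. You also have no need to spend wells on CA-074, since your collaborator is asking only about the protease class.

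I would therefore avoid committing everything to three vehicle and three inhibitor wells at 70 nM. I am fairly confident that you can use much less, although the right dilution depends on this paralog's turnover and the fraction that activates. Fortunately, one of your planned wells contains enough enzyme for seventy wells at 1 nM, so six is unlikely to be your real limit.

Take one well's worth of activated enzyme and try 0.1, 1 and 10 nM, reading immediately after adding substrate. Include about 0.01% Brij-35 in the buffer to limit losses to plastic at these dilutions. Choose a concentration that gives a clear, straight slope for several minutes while using less than a tenth of the substrate. Then run three vehicle and three E-64 wells at that concentration, alongside your substrate blanks and mock activations, and apply your pass criterion. Even at 10 nM, the whole exercise uses only about one of your six original portions.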